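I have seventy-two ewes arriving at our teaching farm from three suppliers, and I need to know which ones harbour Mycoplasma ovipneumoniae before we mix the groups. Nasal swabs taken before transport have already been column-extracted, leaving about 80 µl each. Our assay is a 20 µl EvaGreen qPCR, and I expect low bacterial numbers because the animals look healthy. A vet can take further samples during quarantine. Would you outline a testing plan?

DNA from a sheep's nostril often leaves the column with enough inhibitory material to mask a true positive. Using it at full concentration therefore can backfire, even when bacteria are scarce. A tenfold dilution sacrifices about 3.3 cycles but can recover more, sometimes finding several times as many infected animals.

First, book the vet for nasopharyngeal swabs. A long swab goes ventromedially along one nostril, to a depth gauged from the inner corner of the eye. These samples are richer in target, lower in background DNA and less inhibitory. Your existing swabs could miss most carriers however you dilute them.

Second, read each extract's DNA concentration. Be wary at around 200 ng per reaction, but do not treat that as a proven boundary or cause.

Third, and most important at the bench, mix 4 µl of every extract with 36 µl of water and run it beside the stock. Either well makes the ewe positive, provided its melt peak matches the control.

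Fourth, take the stock Cq away from the diluted Cq. Uninhibited samples give about 3.3, the magnitude of the standard curve's slope. Markedly smaller or negative answers reveal inhibition.

Fifth, count dilution-only and stock-only detections, and let that balance set your routine input. Looking only at ewes with two Cq values excludes the strongest inhibition. Support for dilution rests on little data, so keep using stock if it shows the normal shift and dilution adds no ewes.

Sixth, calculate loads for inhibited samples as ten times the diluted result, after a spike or further dilution confirms that the well amplifies freely.

Finally, send a selection, including negatives, for nested rpoB or conventional 16S PCR and sequencing. A 16S band alone may be another mycoplasma.

Do not mix groups on the strength of nasal negatives, which mean only that shedding was not detected.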